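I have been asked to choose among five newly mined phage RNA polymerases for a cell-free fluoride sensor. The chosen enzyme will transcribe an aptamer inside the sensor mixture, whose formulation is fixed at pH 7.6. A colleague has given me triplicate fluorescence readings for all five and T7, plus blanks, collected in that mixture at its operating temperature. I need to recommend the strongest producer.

Could these readings undersell anyone? That happens when a polymerase prefers about pH 6.5 and could be used there, but gets judged in T7's more alkaline buffer. Here the enzyme has to work at 7.6, exactly where it was measured. Extra activity in acid would do nothing for this sensor, so I have no reason to add acidic reactions.

I'll subtract the blanks, average the triplicates, divide by the T7 mean and rank as usual. Then I'll check whether the leader's margin exceeds the replicate scatter and write my recommendation.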